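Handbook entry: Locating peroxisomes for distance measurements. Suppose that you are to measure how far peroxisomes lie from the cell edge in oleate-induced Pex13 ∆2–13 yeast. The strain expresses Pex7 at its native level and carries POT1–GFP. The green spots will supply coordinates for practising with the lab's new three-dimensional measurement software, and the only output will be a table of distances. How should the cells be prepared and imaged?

1. Keep Pex7 at its native level. Reducing it about tenfold is necessary before calling the deleted KPWE motif dispensable, because normal carrier abundance hides this strain's PTS2 import defect. Here POT1–GFP only supplies coordinates, and no conclusion about the motif depends on it.

2. Induce for 16 hours at 30 °C in the usual oleate medium. Under these conditions the mutant imports enough POT1–GFP to give clear spots. Depleting Pex7 would shift the marker into the cytosol and make them harder to locate.

3. Collect a z-stack through each cell, together with an image of its outline. A single plane would miss peroxisomes above and below the focus.

4. Set the exposure so that the spots are not saturated, and enter the correct pixel size and z-spacing. The distances depend on accurate centres and calibration.

5. Overlay the detected spots on a few raw stacks to confirm that the software has found them. Then measure each distance to the cell edge and export the table.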